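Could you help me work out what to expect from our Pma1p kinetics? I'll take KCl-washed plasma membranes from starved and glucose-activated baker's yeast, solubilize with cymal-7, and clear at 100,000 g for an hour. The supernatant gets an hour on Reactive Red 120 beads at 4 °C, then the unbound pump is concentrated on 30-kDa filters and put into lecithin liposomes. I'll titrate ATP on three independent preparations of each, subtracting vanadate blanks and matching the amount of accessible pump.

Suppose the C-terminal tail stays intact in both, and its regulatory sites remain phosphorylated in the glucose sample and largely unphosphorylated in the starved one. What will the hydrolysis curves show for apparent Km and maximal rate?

The glucose-activated pump should show a lower apparent Km for ATP and a higher maximal rate. As rough guides, expect a Km of around 0.5 to 1 mM against a few millimolar for the starved pump, and a severalfold higher plateau, with the exact values depending on pH and lipid. The activated curve will rise earlier and stay above the starved one, with the largest fold difference at low ATP.

The reason is that the regulation is built into the protein. The largely unphosphorylated C-terminal tail restrains the starved enzyme, and phosphorylation relieves that restraint. You have preserved both the tails and their phosphorylation states, so the two kinetic states should carry over into liposomes. Matching accessible pump and subtracting vanadate blanks lets you compare the rates directly.

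One might wonder whether acetylated tubulin, a proposed inhibitor of Pma1p, could come along and account for the starved sample's low activity. To suppress most of the pumps, it would have to remain bound in roughly comparable molar amounts through the KCl wash, detergent extraction, dye step and reconstitution. That is unlikely, and a trace would do little. Any that did remain with the starved pump would also widen the gap in the predicted direction, so the expectation stands.

Take the titration to about 10 mM MgATP so that the starved curve approaches saturation and both parameters are well fitted.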